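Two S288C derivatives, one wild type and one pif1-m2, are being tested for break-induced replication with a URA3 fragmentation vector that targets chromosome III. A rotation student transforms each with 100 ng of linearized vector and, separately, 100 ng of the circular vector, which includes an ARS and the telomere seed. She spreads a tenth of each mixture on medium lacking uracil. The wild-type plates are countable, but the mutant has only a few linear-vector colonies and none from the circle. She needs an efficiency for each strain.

Question 1. Most people would first remake the competent cells and plate more. Why might that fail?

Answer. Competent pif1-m2 cells can yield nothing with a seed-bearing circle, even though it needs no repair. Heavier plating may still give zero, or a tiny denominator that inflates efficiency and conceals a defect.

Question 2. What should she do instead?

Answer. She should use a URA3 CEN/ARS plasmid without telomeric sequence for both strains. Portions of each preparation receive 100 ng of this or of linear vector, with dilutions chosen by pilot. Efficiency equals (linear colonies / fraction plated) divided by (seed-free colonies / fraction plated). She needs at least three independent experiments, including fresh wild-type measurements, because a better-transforming control lowers all ratios.

Question 3. How can she diagnose the empty plate?

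Answer. She should test both circles side by side. Failure of both suggests poor competence or faulty selection. Failure of only the seed-bearing circle, only in the mutant, suggests incompatibility and reveals nothing about repair. The evidence rests on one vector, so implicating the seed requires testing her backbone without it.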